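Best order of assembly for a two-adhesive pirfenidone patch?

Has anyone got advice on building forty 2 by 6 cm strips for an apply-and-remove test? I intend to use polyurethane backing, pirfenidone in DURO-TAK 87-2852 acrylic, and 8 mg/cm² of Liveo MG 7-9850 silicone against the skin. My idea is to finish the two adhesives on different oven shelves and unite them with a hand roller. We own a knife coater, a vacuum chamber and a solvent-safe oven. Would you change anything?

Best answer: Change both the assembly and the silicone weight. When that silicone is prepared separately and pressed onto that pirfenidone acrylic, the bond is too weak, and the silicone stays behind as the patch comes off. Put it on as a liquid and cure it where it lies. You also need more of it, because with the cure below, coats of 10 mg/cm² or less still detach.

1. Support the polyurethane on paper and cast the drug-loaded acrylic evenly over it.
2. Dry for 1 hour at 80 °C, then let it cool. Aim for less than 1% residual solvent, the working limit for good curing at pilot scale.
3. Combine the two silicone parts 1:1 and degas them.
4. Within 30 minutes, knife-coat the mixture onto the acrylic at 15–20 mg/cm². To set the blade, weigh coated and uncoated discs and divide the difference by their area. A 2 cm² disc should gain 30–40 mg.
5. Cure for 20 minutes at 80 °C.
6. Use your roller to add a low-density polyethylene release liner, then cut.

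The extra silicone costs you little, since pirfenidone release hardly shifts between 10 and 20 mg/cm². The drug also stays active through both oven steps.

Before making all forty, take one acrylic sheet and prepare pressed-on and liquid-coated samples at roughly 10 and 20 mg/cm². Stick them to a glove, pull them off and look for residue. The heavy liquid coat is the one you should expect to come away whole.

Should even that one smear, cure the same mix at the same thickness on inert film. A poor cure there means your mixing or heating needs correcting. A good cure points to the acrylic layer, and longer drying is the first thing to try. Once the heavy coat leaves the glove clean, make your forty at that setting.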